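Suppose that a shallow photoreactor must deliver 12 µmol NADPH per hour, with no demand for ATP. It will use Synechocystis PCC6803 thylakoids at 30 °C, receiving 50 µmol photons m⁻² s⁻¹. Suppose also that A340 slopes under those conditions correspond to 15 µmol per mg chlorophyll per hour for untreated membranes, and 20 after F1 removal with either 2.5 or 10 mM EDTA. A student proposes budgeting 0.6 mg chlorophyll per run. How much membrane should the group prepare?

**1. These rates come from membranes whose phycobilisomes were never replaced. Why does that matter for the budget?**

Isolation removes some of these light-harvesting antennae, and hardly any remain after stripping. Their absence limits membranes treated with 10 mM EDTA, even though the matching rates at two doses look like a ceiling. Restoring them roughly doubles the rate, bringing it near that of unstripped membranes given both antennae and 5 µM FCCP. The student has divided 12 by 20 correctly, but 20 is only about half the available rate.

**2. How should the group obtain the rate to budget from?**

Dilute the thylakoids to 20 µg chlorophyll/mL in 10 mM sodium phosphate at pH 7.5, containing 5% sucrose, 5% betaine and 5 mM ascorbate. Give them an hour at 4 °C with 10 mM EDTA, followed by six 30-second sonications on ice at 50% duty. Exchange the EDTA for 10 mM MgCl₂ over two one-hour washes at 150,000 × g.

Next comes the step that changes the budget. Add purified phycobilisomes so that each milliliter holds 18 µg phycocyanin, 9 µg allophycocyanin and 5 µg chlorophyll. Allow 20 minutes of darkness at room temperature, then spin the membranes away from unbound antennae.

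Record A340 at the reactor's light level and temperature, with 5 µg chlorophyll/mL, 2 mM NADP⁺, 10 µM ferredoxin and 1 µM ferredoxin-NADP⁺ reductase.

**3. What should be prepared for each run?**

Expect roughly 40 µmol per mg chlorophyll per hour, so the requirement becomes 12 ÷ 40 = 0.3 mg chlorophyll. At 5 µg/mL, that makes 60 mL. The antennae must supply 60 × 18 = 1,080 µg phycocyanin and 60 × 9 = 540 µg allophycocyanin. Budget for those amounts, set the final loading from the reconstituted batch's measured rate, and refrigerate it in darkness until the run.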